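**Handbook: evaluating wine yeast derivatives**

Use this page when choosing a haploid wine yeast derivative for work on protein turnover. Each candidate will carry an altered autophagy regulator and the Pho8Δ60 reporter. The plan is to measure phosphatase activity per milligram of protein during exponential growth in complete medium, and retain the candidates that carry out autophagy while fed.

Retest weak candidates in hydroxyurea (HU) before discarding them.

1. Match each with wild type in medium and construct type, since either could affect activity.
2. At OD600 0.3, give both 200 mM HU for four hours. With plasmid-borne Atg13-44A, this makes a slight signal strong while wild type stays flat. Check whether wine strains follow suit.
3. Include untreated and nitrogen-starved portions as baseline and positive control.
4. Avoid equating HU values with untreated flux. Reduced dilution by growth is likely, but HU may also provoke autophagy.
5. Retain candidates that rise when wild type does not.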